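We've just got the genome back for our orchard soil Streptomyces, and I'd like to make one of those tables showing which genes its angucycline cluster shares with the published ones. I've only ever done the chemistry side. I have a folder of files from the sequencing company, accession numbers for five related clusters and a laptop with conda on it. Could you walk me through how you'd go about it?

I'd use antiSMASH to find your cluster and clinker to compare it with the published five, which gives you both protein identities for the table and a figure. It should take about an afternoon.

First find the assembly, usually a .fasta or .fna file of roughly 7 to 11 MB. If you only have .fastq.gz files, those are raw reads, so ask the company to assemble them. Upload the assembly to the antiSMASH website with the default settings. Use the FASTA even if an annotated .gbk was supplied, because Prokka, a common annotator, drops genes that overlap predicted RNAs and antiSMASH would inherit the gap. Look for a T2PKS region whose KnownClusterBlast hits are angucyclines, bearing in mind that the spore pigment cluster is also a type II PKS. Download that region's GenBank file. If it is flagged as lying on a contig edge, some genes may be on another contig.

Next, download your five references from NCBI in GenBank (full) format, or from MIBiG if the accessions start with BGC. Published annotations can omit genes too, so run each sequence through antiSMASH as FASTA and take just the relevant region, keeping the originals for gene names and functions. Put all six region files in one folder, with short names ending in .gbk.

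Install clinker with `conda create -n clinker -c conda-forge -c bioconda clinker-py`, followed by `conda activate clinker`. On Windows, do this inside WSL. From your folder, run `clinker *.gbk -p clusters.html -o matches.csv -dl ","`. The HTML file is an editable figure, and the CSV lists gene pairs above the default 30% identity.

In Excel, give each of your genes a row, with its protein length, proposed function and a column per reference showing the homologue and percentage identity. Check functions and unmatched genes with NCBI BLASTP. Before marking a gene absent, look for it with tblastn, which searches the DNA directly. If the sequence ends before its expected position, mark it unresolved. Since antiSMASH draws generous boundaries, trim the ends where conservation stops and housekeeping genes begin.

Expect the two ketosynthase subunits, acyl carrier protein, ketoreductase and cyclases to be shared. Differences in oxygenases, glycosyltransferases and sugar genes are the ones to compare against your structures.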